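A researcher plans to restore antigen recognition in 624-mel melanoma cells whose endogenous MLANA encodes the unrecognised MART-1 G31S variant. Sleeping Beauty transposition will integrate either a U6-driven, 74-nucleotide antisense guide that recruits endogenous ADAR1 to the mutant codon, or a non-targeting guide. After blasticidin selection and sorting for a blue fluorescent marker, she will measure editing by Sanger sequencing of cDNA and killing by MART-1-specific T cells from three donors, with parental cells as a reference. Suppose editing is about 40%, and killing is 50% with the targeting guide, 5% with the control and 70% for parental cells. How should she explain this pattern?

The proposed mechanism fits the mutation. A glycine-to-serine change arising from a G-to-A substitution can be reversed in RNA because ADAR1 converts adenosine to inosine, which the ribosome reads as guanosine. Edited transcripts therefore encode glycine again at position 31, within the MART-1 epitope presented by HLA-A2. The parental cells are taken to be the original line expressing wild-type MART-1.

One possible concern is that guide expression or selection makes cells easier to kill regardless of antigen, for example through an interferon response to double-stranded RNA. Such an effect would have to explain a 45-point increase. The control underwent the same transposition, selection and sorting yet shows only 5% killing. A duplex specific to the targeting guide could have additional effects, but increased antigen presentation would do little for an epitope that the T cells cannot recognise. This is an unlikely main explanation.

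Another concern is that the guide edits neighbouring adenosines or lowers MLANA expression, so that 40% editing overstates the supply of correct peptide. This could contribute to the shortfall from parental killing, and bystander editing can be inspected in the existing Sanger traces. It would reduce rescue, however, and cannot readily explain the large gain observed.

She should explain the pattern as substantial but partial restoration of antigen recognition by RNA editing. Relative to the control, the guide recovers (50 − 5)/(70 − 5), or about 69%, of the lost killing. That need not match the 40% editing, which is an average across transcripts and does not mean that 40% of cells are corrected. T cells respond to small numbers of peptide–HLA complexes and killing saturates, so partial correction can yield disproportionately large rescue. Lower epitope density and cell-to-cell variation in editing plausibly account for the remaining gap.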